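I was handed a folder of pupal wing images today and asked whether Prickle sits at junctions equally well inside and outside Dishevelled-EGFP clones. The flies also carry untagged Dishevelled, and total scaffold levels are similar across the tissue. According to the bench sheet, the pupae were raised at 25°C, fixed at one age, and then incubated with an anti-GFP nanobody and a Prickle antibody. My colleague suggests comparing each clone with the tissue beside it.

Do I need a time course and more distant references? I would if the nanobody had pulled Dishevelled from living junctions, because that can release Prickle despite untagged scaffold, spread into neighboring cells and subside within an hour. Here it went on after fixation. The complexes were already immobilized, so there was no acute removal and no recovery to miss.

One age therefore answers the question for that stage. I will measure background-subtracted junctional Prickle in each clone and the adjacent tissue, average within wings, and run a paired comparison with wings as replicates.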